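Established stocks have quirks unrelated to the reason anyone chose them. Today's reading was on mice given human antibody receptors. Even untreated, they can carry fewer tuberculosis bacteria in their lungs at two weeks than ordinary mice, which may leave less room to detect protection. Nobody knows why. What I take from it is that a special strain needn't keep the standard timetable.

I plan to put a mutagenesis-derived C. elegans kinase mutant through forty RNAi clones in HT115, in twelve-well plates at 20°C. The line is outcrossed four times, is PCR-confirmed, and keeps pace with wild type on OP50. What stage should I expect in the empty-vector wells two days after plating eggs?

I too am borrowing a baseline, and anything peculiar to the stock in the new conditions will look like a result. My mutant corresponds to those mice, and day two to their early harvest, though only the pattern is shared. I'd expect roughly L4, but could find much younger larvae and wrongly blame the kinase.

In worms, one cause is known and can be bred out. A background mutation in the copper importer chca-1 barely shows on OP50, yet postpones mid-L4 to about 95 hours on HT115 alone. I don't know whether my line carries anything similar. I'll follow several outcrossed lines on both foods for at least five days, beside wild type and an independent CRISPR null. The eggs must be bleached, because 1% OP50 can hide the delay. I'll set the scoring day once a line matches that null on pure HT115.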